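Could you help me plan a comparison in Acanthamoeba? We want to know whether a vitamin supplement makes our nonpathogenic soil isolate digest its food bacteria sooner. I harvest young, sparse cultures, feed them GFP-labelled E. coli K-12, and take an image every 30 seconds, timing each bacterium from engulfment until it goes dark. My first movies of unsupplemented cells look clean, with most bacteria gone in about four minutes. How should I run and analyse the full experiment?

Slow your control before testing the supplement. Four minutes is only eight frames, so even a 25% reduction amounts to two frames, easily lost in the uncertainty of scoring engulfment and fading.

Try culture density first. Dense growth can slow destruction of Klebsiella by Dictyostelium roughly three- to sixfold. The evidence is narrow and the mechanism unknown, so you must check whether your organisms respond.

1. Harvest unsupplemented cells at about four densities, from sparse to crowded. Pick the lowest giving a median fluorescence survival of roughly 15–20 minutes with normal movement and feeding, and fix it before comparing treatments. If none qualifies, density will not help here, and a negative result will remain weak evidence.

2. Measure the doubling time d with and without supplement. For growth time t, seed each culture at the target density divided by 2^(t/d). Count again at harvest, because a denser control could make the supplement look falsely effective.

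3. Wash amoebae and bacteria. Start with pH 6 phosphate buffer containing 100 mM sorbitol, confirming that your isolate tolerates it. Add about one amoeba per three settled bacteria.

4. Film every 30 seconds for two hours in five planes 3 µm apart, so that bacteria leaving focus are not scored as destroyed.

5. Plan initially on about 30 bacteria per condition in each of eight independent experiments, each with its own control.

6. Draw Kaplan–Meier curves starting at engulfment, censoring bacteria still glowing when tracking ends. For each experiment, take the area under each curve (AUC) over 0–75 minutes and calculate 100 × control AUC / supplemented AUC. Values above 100 mean faster destruction. Use experiments as replicates.

Finally, confirm that controls stayed slow, that differences do not follow harvest density, and that phagocytosis and macropinocytosis are similar in both conditions. Any benefit applies to dense cultures and may not hold in sparse ones.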